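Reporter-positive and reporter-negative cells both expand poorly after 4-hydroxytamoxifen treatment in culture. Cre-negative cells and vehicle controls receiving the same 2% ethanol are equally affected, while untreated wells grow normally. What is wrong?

The ethanol is almost certainly the problem. At 2% it is roughly 340 mM, enough to inhibit growth in many cell types. Vehicle alone reproduces the effect, so there is no need to invoke Cre toxicity, your deletion or the 4-hydroxytamoxifen.

Make a more concentrated stock and keep final ethanol at or below 0.1%. For example, a 5 mM stock, about 1.9 mg/ml, diluted 1:5,000 gives 1 µM drug and 0.02% ethanol. Warm briefly to dissolve it, and store tightly capped aliquots at minus 20°C, protected from light. Dilute into warm medium before adding it to cells, to avoid a local burst of solvent. Recheck the dilution calculation too, as needing 2% suggests an unusually weak stock.

Start with fresh cells and try 0.1, 0.3 and 1 µM for 24 to 48 hours, then wash out. Include untreated, matched vehicle and Cre-negative wells, and choose the lowest dose giving good deletion. Confirm that at the target locus, because reporters can recombine more readily.

If the vehicle still impairs growth below 0.1%, use a new bottle of undenatured, molecular biology grade ethanol, or switch to DMSO at a similarly low percentage.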